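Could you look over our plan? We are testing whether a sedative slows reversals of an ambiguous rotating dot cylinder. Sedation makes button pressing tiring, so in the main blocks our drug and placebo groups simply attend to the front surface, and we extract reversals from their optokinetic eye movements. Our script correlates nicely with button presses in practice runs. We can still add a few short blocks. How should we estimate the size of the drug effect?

Spend those blocks on calibration. A script can correlate nicely while overcounting slow switchers and undercounting fast ones, which would make your drug look weaker. The evidence is narrow and comes from rivalry, so test it on your cylinder.

1. After dosing, give both groups a reporting block and an unambiguous cylinder that physically reverses at slow and fast rates. The latter matters because sedated button presses are a noisy reference.
2. Regress script rate M on reference rate. The slope h estimates the fraction of reversals caught, and the intercept f estimates false detections per minute.
3. Cross-check by pairing events in a window of about 1.5 seconds around the usual lag, allowing for chance pairings.
4. Compare h, f, blinks and lost samples between groups. Sedatives can alter eye movements, and unequal errors could bias the effect either way.
5. If errors match, the effect is (placebo mean − drug mean)/h. If not, convert each group using its own (M − f)/h.
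6. Resample participants through the whole procedure for an interval.

Publish the uncorrected effect too, and mention that the coefficients may shift when people stop reporting.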